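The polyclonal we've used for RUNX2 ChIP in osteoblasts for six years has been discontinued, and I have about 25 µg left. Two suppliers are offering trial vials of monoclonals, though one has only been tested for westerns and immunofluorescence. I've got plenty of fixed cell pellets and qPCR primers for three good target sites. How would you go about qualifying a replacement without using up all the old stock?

I'd screen both monoclonals without the old antibody first, then spend about 10 µg of it on one comparison with the winner. Include the western/IF clone, since recognizing fixed protein in IF is mildly encouraging for ChIP.

Shear enough pellets to make one pooled batch of chromatin and freeze aliquots. Try each candidate at roughly 2 and 5 µg with your usual chromatin amount, alongside IgG and input. Check that the beads suit the isotype, as mouse IgG1 binds protein G much better than protein A. Run your three targets plus two negative regions, ideally including an open region without RUNX2 binding, and compare with your historical results. Look for at least five- to tenfold enrichment over the negatives, which matters more than raw percent input.

Next, run the best condition beside the polyclonal on two independent chromatin preparations. At 2.5 µg per IP, if that is within its working range, this costs 5 µg, or 10 µg if you normally use 5. I'd accept reproducible enrichment within about twofold of the old antibody, with a similar ranking of sites. Save the leftover ChIP DNA as a lasting reference.

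Confirm specificity by showing that signal drops after RUNX2 knockdown, or use RUNX2-negative cells as a weaker alternative. Ask where each epitope lies, because the Runt domain is highly conserved in RUNX1 and RUNX3, and the extreme N terminus differs between RUNX2 isoforms. If you do ChIP-seq, sequence the comparison samples and check recovery of strong peaks and central RUNX motifs, since three loci can't establish genome-wide equivalence.

If both are weak, try pooling them, or fix fresh cells with 2 mM DSG for 30 to 45 minutes before formaldehyde. Failing that, try a clone with convincing public RUNX2 ChIP-seq data. Keep the remaining 15 µg or so for finishing ongoing studies, and ask the old supplier now whether any vials remain.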